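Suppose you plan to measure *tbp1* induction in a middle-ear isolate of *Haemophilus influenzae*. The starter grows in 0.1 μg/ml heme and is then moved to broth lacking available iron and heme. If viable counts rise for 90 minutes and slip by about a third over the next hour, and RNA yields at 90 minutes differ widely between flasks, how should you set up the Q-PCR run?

Raise the starter to 2 μg/ml heme. The reason follows from what each measurement records.

A colony records a cell that recovered on agar, so a peak count can include stalled or dying cells. Q-PCR instead needs consistent RNA from the broth. One measurement therefore cannot vouch for the other. In some *H. influenzae* strains, too little starter heme leaves RNA yields erratic even at the peak, although the later decline can be modest. How early this begins isn't established, so moving the harvest forward is no dependable cure. The correction belongs in the starter, where extra heme preserves viability and gives consistent transcript data.

Grow the starter for two hours at 37°C in brain heart infusion with 10 μg/ml β-NAD and 2 μg/ml heme. Wash once in phosphate-buffered saline with 0.1% gelatin. Inoculate about 2 × 10⁷ CFU/ml into heme-free broth with β-NAD and 150 μM deferoxamine. Count every 30 minutes until at least 40 minutes past the final harvest, and proceed once yields and *tbp1*/*gyrA* ratios agree between flasks.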